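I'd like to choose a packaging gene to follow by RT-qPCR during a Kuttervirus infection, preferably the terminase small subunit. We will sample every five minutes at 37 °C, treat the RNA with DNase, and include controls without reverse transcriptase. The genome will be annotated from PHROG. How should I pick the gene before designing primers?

Phage DNA carryover is the usual worry, but your DNase step and controls cover it. I'd be more careful about choosing a target by a borrowed name. A database search can establish kinship convincingly while passing along a description that was never right, and the assay will then faithfully measure the wrong thing. You could report the timing of a nucleotide metabolism transcript as the onset of packaging gene expression.

The candidate to beware of is phrog_800, whose "terminase small subunit" label in the September 2021 release is probably mistaken. In Kuttervirus it duplicates a role filled by a distant gene, lies among nucleotide metabolism genes, and matches deoxynucleoside kinase structures, although its activity and timing remain inferred.

Find the large terminase gene and favour the small subunit beside it. For any second candidate, run a pdb70 search, check coverage and read its neighbours. If both indicate a kinase, relabel it as a putative one, whatever its family score, and design your primers within the gene from the adjacent pair.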